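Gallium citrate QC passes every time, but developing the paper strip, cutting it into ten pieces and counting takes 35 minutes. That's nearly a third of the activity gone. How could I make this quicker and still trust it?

Cut the strip into two pieces instead of ten, and shorten the run. Your existing ten-piece profiles already show where the valley between product and impurity lies, so add up the counts on either side for several old batches to confirm that one cut gives the same answer.

If you develop the paper in aqueous acetate, some free gallium can run with the product and overstate purity wherever you cut. This may not happen in every lab, so run plain eluate first, and switch to iTLC-SG if it gives a peak in the product region.

Otherwise, I'd make the changes in this order.

- Count just the two pieces, for 10 to 20 seconds each. About 10,000 net counts in total gives a counting error near 0.2 percentage points at 95% purity. Keep the geometry the same and stay within the counter's linear range.
- Reduce the solvent travel to 5 or 6 cm, using a 1 to 2 µL spot. The front slows as it climbs, so halving the distance saves well over half the development time. Cut at the same Rf, provided the peaks still separate.
- If paper is still slow, try iTLC-SG, which usually develops in a few minutes. Use 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water, or methanol and glacial acetic acid at 9:1. Free gallium should stay low and the product run high, but you'll need to establish the peak positions again.
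- Have the tank equilibrated, tubes labelled and background counted before you elute, and check pH and appearance while the strip runs.

Around 10 to 15 minutes is realistic, costing you 10 to 14% of the activity. A strip scanner, if you can borrow one, is similarly quick and preserves the whole profile.

Because your batches always pass, the important check is that the quick method can fail a bad one. Run both methods on at least three normal batches, plain eluate, a hydrolysed sample made without citrate, and a deliberately poor preparation near your limit. Simply spiking product with eluate can mislead, because the excess citrate complexes the added gallium. Look for agreement within about two percentage points and the same pass or fail decisions. If paper failed the eluate check, compare the two iTLC-SG systems instead.

Keep the ten-piece method, on strips that pass that check, for investigating borderline results, and if the product goes to patients, put the change through formal validation first.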